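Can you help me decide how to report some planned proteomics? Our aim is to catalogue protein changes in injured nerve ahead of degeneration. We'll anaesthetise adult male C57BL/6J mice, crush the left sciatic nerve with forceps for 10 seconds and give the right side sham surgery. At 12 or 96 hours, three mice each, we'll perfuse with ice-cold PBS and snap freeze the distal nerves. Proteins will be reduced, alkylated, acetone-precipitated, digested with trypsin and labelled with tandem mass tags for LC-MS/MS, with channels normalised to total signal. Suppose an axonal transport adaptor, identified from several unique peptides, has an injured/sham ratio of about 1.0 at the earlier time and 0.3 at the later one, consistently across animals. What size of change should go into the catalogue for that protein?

Let's imagine the catalogue turns out wrong even though the shams were clean, the peptides agreed and every mouse gave the same answer. What could those checks have missed? They show that the protein's share of the sample fell, but they can't tell us whether the axons were still there when we collected it.

So we draw the timeline. In wild-type mice, axons distal to a sciatic crush stay structurally intact for roughly a day, then fragment at around 36 to 48 hours. Our 12-hour sample falls within that latent period. By 96 hours, the axonal cytoskeleton has largely broken down, Schwann cells are digesting myelin and macrophages are arriving. A transport adaptor concentrated in axons will disappear along with them. Could that account for a 70% drop? It easily could, and this is the expected course of the injury.

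We should also ask what the ratio measures. Normalising to total signal means that new Schwann cell, macrophage and leaked plasma proteins dilute everything else, while co-isolation of tagged peptides pulls ratios towards one. Both could shift the 0.3 appreciably, so it isn't an exact loss per nerve. Neither is likely to hide a large early change in a protein sitting consistently at 1.0. We can check the later result against neurofilaments and beta-III tubulin in the same data, and I would expect them to fall too.

For a catalogue of changes ahead of degeneration, we should enter no detectable change, with a ratio of about 1.0 at 12 hours. The 96-hour result belongs in a separate table as a roughly 70% fall in relative abundance in degenerating nerve, most likely reflecting axon loss. To find out whether the adaptor falls before fragmentation, we should add samples at about 24 and 30 hours and confirm axon continuity histologically.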